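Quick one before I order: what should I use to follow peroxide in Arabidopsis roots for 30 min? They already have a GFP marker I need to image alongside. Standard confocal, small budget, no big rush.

I'd order Amplex UltraRed, assuming you want a relative comparison and extracellular peroxide is of interest. It's fairly cheap, needs no new plant lines, and its red product separates well from GFP. It relies on peroxidases, which root cell walls have plenty of, so the signal reflects their activity as well as peroxide.

Make a 10 mM stock in DMSO and freeze small aliquots in the dark. Start with 10 to 20 µM in your usual liquid medium, buffered near pH 6, and give seedlings about ten minutes in it before imaging. Scan sequentially, using 488 nm with 500 to 540 nm emission for GFP, and 561 nm with 580 to 630 nm for the dye. One frame every minute or two at low power is enough. The product accumulates, so compare slopes between treatments.

Include unstained roots, a positive control with 100 µM peroxide, and a catalase control. Light itself can generate signal, so also image one root only at the start and end. Use a spacer under the coverslip, because squashed roots make their own peroxide.

If you need intracellular peroxide, Peroxy Orange 1 at about 5 to 10 µM also works alongside GFP, though it's slow, irreversible and reacts with peroxynitrite too. If you need to see levels fall as well as rise, HyPerRed is reversible and the plasmid is cheap, but allow several months to make lines, and include a pH control. Skip DCF and roGFP2-Orp1 here, since both overlap with your marker.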